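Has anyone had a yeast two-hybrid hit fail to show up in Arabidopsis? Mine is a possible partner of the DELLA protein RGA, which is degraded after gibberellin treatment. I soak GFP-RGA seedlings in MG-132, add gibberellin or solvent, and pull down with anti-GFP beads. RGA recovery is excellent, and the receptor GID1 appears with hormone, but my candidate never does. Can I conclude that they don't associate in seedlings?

So far, you have shown only that binding is undetected in proteasome-inhibited seedlings. MG-132 can reduce a genuine partner's binding while making the bait and positive control look stronger. The evidence is limited and comes from human cells, so test it in your plants. Sample shortly after gibberellin without inhibitor to find a time when enough RGA remains, using more tissue if necessary. At that time, compare solvent and hormone with and without MG-132, dividing background-corrected candidate signal by recovered RGA. If you can manage only two samples, omit MG-132 from both.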